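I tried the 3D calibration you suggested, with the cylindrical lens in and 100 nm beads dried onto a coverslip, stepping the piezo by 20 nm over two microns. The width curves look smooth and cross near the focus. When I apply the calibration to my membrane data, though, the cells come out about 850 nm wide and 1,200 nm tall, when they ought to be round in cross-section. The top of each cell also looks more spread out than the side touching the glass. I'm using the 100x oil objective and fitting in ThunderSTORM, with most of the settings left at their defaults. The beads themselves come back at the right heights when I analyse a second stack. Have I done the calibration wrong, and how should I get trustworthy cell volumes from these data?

Your calibration is probably fine, but it describes beads on glass, and your cells are in water. With an oil objective, the refractive index mismatch stretches apparent heights and adds spherical aberration with depth, which explains the more diffuse top. Your ratio of 850 to 1,200 is 0.71, about what this effect produces. The second bead stack has no such mismatch, so it cannot reveal the problem.

For the existing data, check that the calibration used your 20 nm step and the correct pixel size, then multiply z by a correction factor, measuring from the coverslip and making sure none has already been applied. Values of about 0.7 to 0.8 are typical. This corrects most of the stretch, but not the blur.

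To measure the correction independently, image surface-labelled spheres of known diameter, about 1 micron, in your buffer, ideally with a refractive index near that of water. Alternatively, use a depth-dependent calibration from beads in agarose. Avoid tuning the factor until cells look round, since that could hide real flattening.

For volumes, I'd trust the lateral dimensions most. Fit the membrane midline in a slice through the cell's middle and, for rods, use V = πr²(L − 2r/3), where L is the pole-to-pole length. This assumes a round cross-section, so compare it with the corrected 3D shape. If you need accurate upper surfaces, a silicone or water immersion objective will reduce the aberration.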